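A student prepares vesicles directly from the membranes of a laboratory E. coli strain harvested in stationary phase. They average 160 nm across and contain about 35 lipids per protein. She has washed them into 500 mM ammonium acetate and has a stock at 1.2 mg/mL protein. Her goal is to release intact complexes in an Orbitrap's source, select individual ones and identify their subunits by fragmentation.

**1. Should she borrow the strong supercharger used for synthetic liposomes?**

She should start with plain glycerol instead. Strong agents suit bilayers with up to 1,000 lipids per protein, whereas hers has little lipid to shed and is prone to aggregation. Glycerol, normally discarded before native MS, offers mild supercharging and stabilizes the vesicles. That stability matters because one fragmentation spectrum takes about 2,000 microscans.

**2. How should she prepare and spray 100 μL?**

She should mix 25 μL of stock, 10 μL of 50% (v/v) glycerol and 65 μL of buffer, all containing 500 mM ammonium acetate. This gives 300 μg/mL protein and 5% glycerol. Suitable initial settings are a 4–5 μm uncoated emitter at 1.2–1.5 kV, −160 V desolvation, 300 °C and 5 V in the collision cell.

**3. How can she tell whether the choice was right?**

The evidence is narrow and the best concentration is unknown, so she needs an otherwise identical run without glycerol. Success means that glycerol yields more resolved complexes without collision-cell activation and sustains the signal throughout acquisition.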